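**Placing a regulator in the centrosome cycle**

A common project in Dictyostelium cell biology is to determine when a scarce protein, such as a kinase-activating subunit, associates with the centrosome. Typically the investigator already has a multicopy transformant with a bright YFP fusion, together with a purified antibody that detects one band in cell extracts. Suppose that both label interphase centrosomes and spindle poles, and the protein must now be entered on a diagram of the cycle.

The natural first move is to draw it at every stage, treating the antibody as independent confirmation. However, the two methods can fail in the same direction. Surplus fusion protein may accumulate outside its normal window, and even an affinity-purified antibody may recognize a permanent centrosomal component of similar mass. The latter explanation has little direct evidence and is best tested by staining null or depleted cells.

Native timing requires a knock-in. Insert mNeonGreen in place of the gene's stop codon, keeping the native promoter, and confirm integration by PCR. Remedy weak fluorescence with a tandem tag, because stronger expression would defeat the purpose. Verify that growth, development and the length of mitosis match the parent strain.

Record low-light stacks every 15 seconds alongside red tubulin, counting from interphase microtubule breakdown. With anaphase onset at A and cytokinesis at C, express an arrival or departure at time t as t/A if early, or (t−A)/(C−A) if late. Enter this window on the diagram and label the remaining stages "not detectable," since a small pool could escape notice.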